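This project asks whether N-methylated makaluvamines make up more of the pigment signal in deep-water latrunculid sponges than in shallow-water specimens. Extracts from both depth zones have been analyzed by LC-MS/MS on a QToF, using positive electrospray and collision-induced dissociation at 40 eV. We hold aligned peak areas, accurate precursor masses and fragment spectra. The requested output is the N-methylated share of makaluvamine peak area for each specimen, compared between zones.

Annotation will precede the depth comparison, and losses of •CH₃ or CH₄ will not count as proof of methylation. Methyl-free pyrroloiminoquinones also produce them, apparently by core rearrangement. One abundant, misclassified pigment could therefore create or conceal a depth effect.

After measuring mass bias on known compounds, we will select likely unbranched makaluvamines by their HCN and CH₃NO losses. A "putative N-methyl" label will require either an N-methyl reference match or a 14.0157 Da increase in both the precursor and core-retaining fragments, with the protonated core moving from m/z 188.0818 to 202.0975. We will allow for bromine and consider O-methyl, S-methyl and side-chain explanations. Features whose formulas and fragments support methyl-free structures will be "putatively unmethylated", and the remainder will stay unassigned.

For each specimen, we will divide putative N-methyl area by total makaluvamine area. We will compare depths twice, counting unassigned makaluvamines first as unmethylated and then as methylated.

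Because this classification is unvalidated, it must first distinguish makaluvamine I and A standards on our instrument.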